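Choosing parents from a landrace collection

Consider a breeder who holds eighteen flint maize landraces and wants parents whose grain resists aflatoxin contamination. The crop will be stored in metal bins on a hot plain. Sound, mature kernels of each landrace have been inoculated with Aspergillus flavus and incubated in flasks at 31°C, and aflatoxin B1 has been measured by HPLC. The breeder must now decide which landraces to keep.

Selection requires a second, hotter screen. Heat can weaken a kernel's defences while scarcely restraining the fungus, so a landrace that excels at 31°C may be fully susceptible at 35°C. Retest the leading entries and checks at both temperatures together, holding everything else constant and adjusting the upper temperature to bin records. Assign each entry the higher of its two mean toxin levels, and select those with the lowest scores. Because few genotypes have been examined, the frequency of such breakdown is unknown, and each candidate must be tested directly.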